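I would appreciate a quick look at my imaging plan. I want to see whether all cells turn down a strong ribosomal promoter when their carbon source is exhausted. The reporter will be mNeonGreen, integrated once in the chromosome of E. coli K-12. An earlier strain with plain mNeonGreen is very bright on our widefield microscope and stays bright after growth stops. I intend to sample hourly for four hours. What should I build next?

Build the usual destabilized reporter, using the host's ssrA tag with an ASV ending. That choice causes trouble in Streptococcus pyogenes, where it makes single-copy mNeonGreen almost invisible and the milder LDD variant provides useful decay over hours. Your host is E. coli, however. ASV is an established compromise there, and LDD is generally treated as stable, so switching to it would probably leave you with the lingering signal you already have.

Integrate the ASV construct at the same site as your untagged reporter, and add a promoterless control. In a low-fluorescence defined medium, make the routine check that growing cells stand well above that control.

Then block translation with an antibiotic to which your strain is susceptible, keeping a vehicle-treated culture beside it. From background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Repeat this at carbon exhaustion, because degradation can change with growth state.

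Go ahead with hourly imaging. Cells that remain brighter than the blocked population are your candidates for continued expression.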